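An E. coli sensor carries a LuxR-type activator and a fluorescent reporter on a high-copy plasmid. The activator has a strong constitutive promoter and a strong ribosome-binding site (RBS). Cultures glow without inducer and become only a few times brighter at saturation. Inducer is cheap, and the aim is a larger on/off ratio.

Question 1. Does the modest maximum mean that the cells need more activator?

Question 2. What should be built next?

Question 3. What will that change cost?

Answer 1. Concluding that activator is scarce probably gets things backward. Here it can be so abundant that it triggers transcription without ligand and also depresses induced output.

Answer 2. Cut activator translation roughly a hundredfold with BBa_B0033, leaving reporter translation strong, and try a still weaker version. Expect much less leak and possibly a brighter maximum. The evidence comes from BjaR, so compare dose responses for your own protein.

Answer 3. The half-maximal concentration, EC50, will rise. That matters little if you can supply ten to twenty times the new value.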